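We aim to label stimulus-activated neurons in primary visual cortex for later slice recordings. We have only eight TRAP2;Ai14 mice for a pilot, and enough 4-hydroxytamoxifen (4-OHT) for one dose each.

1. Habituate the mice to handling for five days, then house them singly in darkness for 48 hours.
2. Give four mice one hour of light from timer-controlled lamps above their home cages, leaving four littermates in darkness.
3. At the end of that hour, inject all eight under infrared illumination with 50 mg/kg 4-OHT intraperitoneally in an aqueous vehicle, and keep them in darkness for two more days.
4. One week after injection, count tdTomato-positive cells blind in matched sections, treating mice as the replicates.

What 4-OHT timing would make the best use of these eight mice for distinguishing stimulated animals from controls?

Labeling needs CreER protein and 4-OHT to be present in the same cell at the same time, so I am checking whether the two overlap. Fos-driven transcription begins within minutes of the lights coming on, but the recombinase has to be translated and accumulate. I would expect it to be plentiful from about one to a few hours after light onset. In an aqueous vehicle, 4-OHT should reach the brain within tens of minutes and decline over the next few hours. An injection at the end of the light hour therefore puts the drug there just as the protein becomes abundant.

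I wonder briefly whether injecting before the light would catch more cells. That would be more attractive with tamoxifen, which needs metabolic conversion, but here it would spend part of a short exposure before much CreER exists. Waiting several hours has the opposite drawback, because the induced protein would be declining. Neither offers an obvious gain.

Next I consider what could label the controls. Forty-eight hours of darkness should be ample for CreER induced by earlier vision to decay, and two more days should comfortably outlast the drug. The injection itself may activate neurons, but the mice are habituated, both groups are handled alike, and infrared illumination should give negligible visual drive. The timed lamps also avoid moving only the stimulated animals. Any drug-independent recombination should be similar among littermates, and a week is enough for tdTomato to become easy to count.

That leaves whether to spend some mice comparing injection times. Two timings would leave two animals per condition, so one poor injection could decide the apparent winner. With four against four, complete separation of the counts gives a two-sided rank test probability of about 0.03, whereas two against two can do no better than one in three. Light after dark adaptation is a strong stimulus, and I expect a difference large enough for four per group to show.

I am fairly confident in the outline, although it will not establish the exact optimum. I would inject all eight immediately at the end of the light hour, as written, and go ahead.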